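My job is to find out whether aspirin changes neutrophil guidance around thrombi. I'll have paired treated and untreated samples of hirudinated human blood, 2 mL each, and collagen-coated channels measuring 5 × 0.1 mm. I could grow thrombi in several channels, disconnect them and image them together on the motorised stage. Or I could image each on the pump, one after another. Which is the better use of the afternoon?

Batching appeals to me because the samples would all be the same age. But it treats a running process as something that I can park and inspect later. A spatial cue maintained by supply and transport needn't survive when both cease, however intact its source appears.

What would I be parking? Blood brings platelets, thrombi grow, and the current probably draws their secretions into trails that lead neutrophils upstream. That explanation rests on modelling, but the practical consequence doesn't: with flow stopped, healthy cells slow down and lose their preferred direction. Flushing with buffer does the same. My untreated sample would thus have no bias left for aspirin to remove, and I could report that the drug makes no difference to guidance.

I'll go one at a time, then, with whole blood flowing over growing thrombi throughout. For 100 s⁻¹, Q = γwh²/6 gives 50 µL/min. Ten minutes of growth and twenty of filming take 1.5 mL, so my dead volume must stay below 0.5 mL. A pair fits easily within three hours of the draw, and I can alternate the order between donors. I'll measure step angles as well as speed, and before comparing anything, I'll confirm that untreated cells crawl upstream while the blood runs.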